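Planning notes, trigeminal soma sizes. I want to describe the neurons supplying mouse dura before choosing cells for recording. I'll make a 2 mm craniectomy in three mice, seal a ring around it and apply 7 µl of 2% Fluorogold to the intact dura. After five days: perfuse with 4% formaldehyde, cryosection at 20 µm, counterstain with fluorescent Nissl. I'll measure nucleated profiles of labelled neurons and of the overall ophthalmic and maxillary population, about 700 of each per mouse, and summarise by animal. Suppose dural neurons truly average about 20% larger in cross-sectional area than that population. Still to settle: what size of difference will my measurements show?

Fluorogold is taken up by dural endings and carried back to the somata, and five days is ample for transport. The ring limits spread to neighbouring tissues. Nissl outlines labelled and unlabelled neurons alike, so I can trace both in that channel, and requiring a nucleus keeps profiles near the middle of each cell.

Could fixation and sectioning distort the comparison? Shrinkage changes absolute areas, but both populations share the same sections, so it should cancel in the ratio. Larger nuclei are slightly more likely to appear in a section, which nudges both means upward. To erase a 20% difference in area, only about 10% in diameter, that bias would have to differ greatly between two heavily overlapping populations, which is unlikely.

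I should therefore measure dural neurons as about 20% larger, for example 480 against 400 µm². With 700 profiles per group, sampling error on each mouse's difference should be roughly three percentage points. I'll report the three within-animal ratios and use the size distributions to guide recording.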